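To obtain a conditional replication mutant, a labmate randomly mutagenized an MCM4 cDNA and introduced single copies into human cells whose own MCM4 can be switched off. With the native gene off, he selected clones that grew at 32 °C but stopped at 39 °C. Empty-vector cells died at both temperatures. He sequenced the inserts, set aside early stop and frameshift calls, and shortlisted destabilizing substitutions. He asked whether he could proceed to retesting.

Discarding truncations is a mistake when the affected gene might be dispensable in cool culture and required only in the heat. His empty-vector control settles that question, because cells without MCM4 also die at 32 °C. Any insert that supports growth there must make a working protein, which a true null cannot do. His shortlist is therefore appropriate. He should introduce each substitution into a clean cDNA and retest it at both temperatures beside the wild type, as he intended.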